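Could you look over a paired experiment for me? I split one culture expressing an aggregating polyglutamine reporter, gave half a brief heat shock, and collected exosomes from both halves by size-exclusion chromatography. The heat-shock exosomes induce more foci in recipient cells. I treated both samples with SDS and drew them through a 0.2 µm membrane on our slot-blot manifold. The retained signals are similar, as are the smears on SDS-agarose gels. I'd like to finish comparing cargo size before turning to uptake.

Both assays favor large, SDS-resistant material, so your samples could still differ markedly in small oligomers. Fix the assemblies before they meet detergent. Match unlysed exosomes in PBS for reporter content, and incubate them in 0.005% fresh glutaraldehyde for 15 minutes at 37°C. Quench with Tris, run SDS-PAGE, and immunoblot, comparing the shares of monomer, discrete oligomers, and larger material.

Treat exosomes and lysate from cells with only soluble reporter identically. Titrate the glutaraldehyde so that this lysate stays monomeric. The control exosomes may smear anyway, so a smear alone cannot establish aggregation.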